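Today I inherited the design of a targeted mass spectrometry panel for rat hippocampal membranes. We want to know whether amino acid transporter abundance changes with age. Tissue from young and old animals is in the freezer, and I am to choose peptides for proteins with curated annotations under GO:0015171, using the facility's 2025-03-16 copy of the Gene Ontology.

Before picking proteins, I'll check each contributing descendant term's definition for actual movement of an amino acid across a membrane, and cut misplaced branches. One cut is GO:0004970, the glutamate-gated ion channels, which a mistaken is_a link makes into transporters in this version. Their annotations are sound, so demanding better evidence wouldn't exclude them. Hippocampus is rich in AMPA and NMDA receptors, and I could end up reporting receptor changes as transporter changes. I'll choose peptides only for proteins directly annotated to the terms I retain, then confirm that those receptors have disappeared.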